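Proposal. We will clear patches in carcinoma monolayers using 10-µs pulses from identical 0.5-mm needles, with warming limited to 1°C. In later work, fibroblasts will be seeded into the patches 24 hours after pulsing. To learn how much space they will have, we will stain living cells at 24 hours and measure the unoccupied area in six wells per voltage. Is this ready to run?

Review. Many would ask about thermal damage, but one degree is negligible. What caught my attention was the lone late measurement, since early effects can erode. Silenced yeast DNA, for instance, blocks an introduced polymerase well at first but looks leaky after prolonged exposure.

Electroporation lesions can likewise dwindle overnight, probably by detachment and regrowth. Findings are mixed, but anyone calculating a lethal field should stain at 2–4 hours and check a time course, or risk overestimating it. With pulses of about 100 µs or more, they should also widen the cathode against bubbles and measure at the anode.

Your pulses are short, and you want the space remaining at seeding time. Any shrinkage belongs in that answer. Keep the needles and the 24-hour stain, and run it as written.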